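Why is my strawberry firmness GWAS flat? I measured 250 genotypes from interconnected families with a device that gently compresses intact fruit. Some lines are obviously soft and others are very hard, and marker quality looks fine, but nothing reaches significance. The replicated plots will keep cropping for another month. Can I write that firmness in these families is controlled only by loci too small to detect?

That conclusion would blame the genetics for what may be a weakness of the measurement. Whole-berry compression can show no associations where trained hands reveal many. The reason is unproven, but one reading may mix skin, flesh, size and water status.

Use your remaining month to collect separate skin and flesh scores. Calibrate your scorers as a group, rubbing the skin with a thumb and gently squeezing the flesh, and grade each from 1 (weakest) to 9 (strongest). Assess three ripe primary or secondary fruits per plot on the day they are picked, after the device has read them.

Analyse each trait with fixed genotype and random scorer and date effects, then rerun the GWAS on the adjusted means. Also compare broad-sense heritabilities and genomic predictive ability, holding out a random 20% of genotypes about 100 times. The evidence for hand scoring is narrow, so let that comparison decide. Both scores stay primary unless the device matches them, and merely correlating with them does not count. If many loci emerge, favour genomic prediction for selection.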